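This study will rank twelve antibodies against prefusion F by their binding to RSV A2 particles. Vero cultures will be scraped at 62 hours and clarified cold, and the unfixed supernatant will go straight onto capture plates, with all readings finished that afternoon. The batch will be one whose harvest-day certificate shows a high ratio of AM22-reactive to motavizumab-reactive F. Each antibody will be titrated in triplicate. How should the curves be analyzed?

The curves will be analyzed in the standard way. Unfixed A2 becomes a poor prefusion antigen when it sits in the refrigerator, and it can start out poor, particularly after sonication. This batch is unsonicated, has a high prefusion share and is used on the day of harvest, so it suits the question as it is.

We will subtract background, fit a four-parameter logistic curve to each titration, and report half-maximal binding concentrations with confidence intervals. The antibodies will be ranked on those values, with the lowest concentration indicating the strongest apparent binding.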